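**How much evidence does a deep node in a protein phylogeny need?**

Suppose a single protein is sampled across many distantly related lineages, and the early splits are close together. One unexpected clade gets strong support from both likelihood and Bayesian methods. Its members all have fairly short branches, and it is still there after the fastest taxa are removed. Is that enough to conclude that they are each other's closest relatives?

No. Attraction among faster lineages can leave the least changed sequences grouped by default. This is called short-branch exclusion, and adding sites can strengthen it.

Find out whether your clade is just the slow end of a ranking made without your tree:

1. Count each sequence's private substitutions in otherwise conserved columns.
2. Build 100 random sequences of the same length and average composition. Place each separately by parsimony with 20 addition orders. Divergent branches tend to collect them.
3. Drop tips or groups collecting at least 5%, and repeat about four times, comparing ranks when few taxa remain. Don't stop after one round, because extreme branches hide moderate ones that can still distort the tree.
4. Measure again with only the slowest representative of each remaining lineage.

If your members consistently come lowest on both measures, or shared function predicts the group, report it as indistinguishable from artifact regardless of support. The cutoff is heuristic and slow lineages can be true relatives, so look to other genes or shared indels for a decision.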